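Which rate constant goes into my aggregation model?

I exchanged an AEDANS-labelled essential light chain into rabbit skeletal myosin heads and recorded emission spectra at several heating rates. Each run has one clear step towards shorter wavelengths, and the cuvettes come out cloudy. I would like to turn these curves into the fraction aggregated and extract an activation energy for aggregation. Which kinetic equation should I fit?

Best answer: You could end up reporting an activation energy for the wrong process. AEDANS can emit further to the blue on a free light chain than on a bound one, so your step probably reflects release as the regulatory domain melts.

Before fitting, record unheated spectra of your labelled chain, both alone and on the head. If the free chain is bluer by roughly the size of your step, release could account for it, and aggregation needs its own measurement, such as light scattering. If the spectra match, release alone cannot explain the step.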